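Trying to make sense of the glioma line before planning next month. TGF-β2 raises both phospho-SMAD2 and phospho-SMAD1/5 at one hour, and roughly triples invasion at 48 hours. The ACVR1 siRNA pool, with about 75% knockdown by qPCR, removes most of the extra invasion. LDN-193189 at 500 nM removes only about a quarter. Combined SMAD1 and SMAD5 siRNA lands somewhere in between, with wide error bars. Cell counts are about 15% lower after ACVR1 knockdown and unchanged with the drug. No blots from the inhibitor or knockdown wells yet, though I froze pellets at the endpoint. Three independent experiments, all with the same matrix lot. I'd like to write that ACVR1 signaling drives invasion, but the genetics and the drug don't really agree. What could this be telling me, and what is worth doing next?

I wouldn't write that ACVR1 signaling drives invasion yet. My first suspicion is that the drug understates the effect. Even at doses that abolish BMP responses, LDN-193189 can leave part of the TGF-β-induced phospho-SMAD1/5, possibly because inhibited ACVR1 still presents SMAD1/5 to ALK5. Knockdown would remove that route too. You also haven't shown that the drug lasts for 48 hours in matrix.

Close behind is off-target activity of the siRNA pool. Pools can hit other pathway components, including TGFBR2, and the lower cell count hints at some toxicity, although 15% fewer cells can't alone explain your result. I'd pursue a SMAD-independent role for ACVR1 only after excluding these. The SMAD1/5 result is too noisy to decide between them, and incomplete knockdown could understate it.

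Blot the frozen pellets for SMAD1 and SMAD5 knockdown and both phospho-SMADs, but don't overread a blank, because TGF-β-induced phospho-SMAD1/5 often fades within hours. The quickest useful experiment is a fresh one-hour stimulation with control siRNA, ACVR1 siRNA, vehicle and LDN-193189, with ID1 qPCR alongside. If knockdown also reduces phospho-SMAD2, suspect a broader effect on TGF-β signaling. If the drug leaves phospho-SMAD1/5 or ID1 induction, combine 1 µM LDN-193189 with 0.125 to 0.25 µM SB-431542 to remove the remainder. These doses come from mammary lines, so titrate, checking that phospho-SMAD2 is spared. Test 48-hour spent medium on fresh cells with a BMP challenge to check durability, and redose daily if needed.

Then repeat invasion with the combination, each drug alone and the individual siRNAs, including 10 µM SB-431542 as a positive control for blockade and parallel cell counts. Start making siRNA-resistant wild-type and kinase-dead ACVR1 now, aiming for near-endogenous expression. Rescue by wild type alone supports kinase signaling, rescue by both suggests a kinase-independent role (which could still run through SMAD1/5), and rescue by neither points to off-target effects. CRISPRi is a good fallback if the siRNAs disagree. Keep the same matrix lot for these comparisons.

For now, you can write that an ACVR1-targeting siRNA pool reduces TGF-β2-induced invasion, while LDN-193189 has a modest effect, with pathway inhibition still unverified.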